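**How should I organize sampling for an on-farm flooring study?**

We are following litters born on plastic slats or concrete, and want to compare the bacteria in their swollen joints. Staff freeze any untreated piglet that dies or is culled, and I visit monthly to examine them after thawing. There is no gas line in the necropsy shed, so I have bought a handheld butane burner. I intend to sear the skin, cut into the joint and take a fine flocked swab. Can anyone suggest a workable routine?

**Best answer**

The most useful change is to disinfect the skin with 70% alcohol before searing. Whichever burner you use, a quick pass can miss bacteria sheltered by hair and creases. Freezing may also help them enter the skin, and thawing gives them time to multiply. With flame alone, over half your cultures may be mixed, and you could end up comparing the skin flora of the two floors.

1. Thaw the piglets cold, and do the joints before opening the chest or abdomen.
2. Choose the two worst joints and, if available, a normal-looking opposite one. Take that control first, using the same technique.
3. Clean off dirt and wet the site with 70% alcohol.
4. Wait until it has evaporated, and put the bottle and wipes well away before lighting anything.
5. Flame for 2–4 seconds.
6. Cut in with a new sterile blade.
7. Rub the synovial membrane with the swab, avoiding the wound edges. Dispatch it in Amies medium that day.
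8. Open the joint completely and note the lesions.

Expect alcohol to cut mixed growth by perhaps half, which still leaves plenty. The evidence is thin and does not cover your burner, so check from your first visit. Divide mixed cultures by joints sampled, separately for affected joints, controls and each joint type. This is only a proxy for contamination, but it shows where the trouble lies, usually in fetlocks and toes. If it stays high, consider having fluid aspirated under sedation or immediately after euthanasia.

Within each flooring group, compare how often each organism appears in affected and control joints. If *Staphylococcus hyicus* is about equally common in both, merely finding it says little. Trust moderate or heavy pure growth of a known pathogen from a damaged joint most. Use histology when unsure, since even a normal-looking joint can be infected.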